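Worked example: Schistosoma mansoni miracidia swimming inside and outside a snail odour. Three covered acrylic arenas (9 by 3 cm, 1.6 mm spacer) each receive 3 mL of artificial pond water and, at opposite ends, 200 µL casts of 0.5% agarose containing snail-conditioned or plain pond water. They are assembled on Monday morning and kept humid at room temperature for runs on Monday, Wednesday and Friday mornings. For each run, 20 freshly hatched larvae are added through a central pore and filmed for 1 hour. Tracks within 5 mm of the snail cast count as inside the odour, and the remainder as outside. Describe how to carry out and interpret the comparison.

The 5 mm boundary assumes that the odour occupies the same region in every run, but release begins as soon as the agarose touches water on Monday. Dilute agarose barely retains dissolved cues, and humid storage does nothing to stop diffusion.

Spread scales as the square root of twice the diffusion coefficient multiplied by time. For a small molecule or short peptide, a rough coefficient of 3–5 × 10⁻⁶ cm²/s gives about 2 mm after one hour, 10–13 mm by Wednesday and 14–19 mm by Friday, with dilute tails extending farther. Even a large glycoconjugate diffusing ten times more slowly would spread roughly 4–6 mm by Friday. Handling and convection would add to this. The spread only needs to exceed a few millimetres to misclassify tracks, so the problem is likely to be substantial.

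Monday's boundary may be reasonable, but on later days many larvae labelled outside will be swimming in odour, while the gradient near the cast will be weaker. The inside and outside tracks will probably look more alike, which could be mistaken for a weak response or variation between hatches. The plain cast cannot reveal where the cue has travelled.

The arenas should therefore be assembled separately on each run day, using fresh casts and matched aliquots of conditioned water, with a short, fixed interval such as 15–30 minutes before larvae are added. Check spread in a spare arena using fluorescent tracers of small and large size, including a mock larval injection, to see whether 5 mm is a reasonable approximation throughout the hour. Alternate the snail end, add larvae gently and light the arena evenly. Compare speed, turning and residence time near the snail cast with the matching zone at the plain end, by arena and time interval, and also plot them against distance. More turning and longer residence support a local odour response. If the Monday arenas have already been used, analyse each day separately and do not treat Wednesday's or Friday's outside tracks as odour-free.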